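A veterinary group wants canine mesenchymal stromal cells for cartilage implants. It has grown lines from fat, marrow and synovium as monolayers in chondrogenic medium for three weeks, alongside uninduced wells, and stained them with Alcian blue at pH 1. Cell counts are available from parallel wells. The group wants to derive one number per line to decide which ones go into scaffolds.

Start with where dye can bind. A well's signal is T = Nc + M, where N is cell number, c is dye held per cell and M is dye in deposited matrix. Cartilage requires M.

Dividing by cell number gives c + M/N, which still contains c. Subtracting the control gives Δ(Nc) + ΔM, and the first term survives because induction can itself turn cells blue. A line with large c and almost no M can therefore match a good line, yet build little cartilage in 3D.

Separating the terms requires location. Before extracting any dye, view coded wells in brightfield and phase contrast. Blue confined to cell outlines belongs to Nc, while blue extending between and beyond cells belongs to M. Dense clumps remain unresolved unless their edges show matrix.

Counting only M suggests this score:

S = fraction of induced fields with blue matrix − fraction of control fields with blue matrix.

Advance lines with reproducibly positive S. The score is unvalidated, so confirm the choice in scaffolds with safranin O and type II collagen staining.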